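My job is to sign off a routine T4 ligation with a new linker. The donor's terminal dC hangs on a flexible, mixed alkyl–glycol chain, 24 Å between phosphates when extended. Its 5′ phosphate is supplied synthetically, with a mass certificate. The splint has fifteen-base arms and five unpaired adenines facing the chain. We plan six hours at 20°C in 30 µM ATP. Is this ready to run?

Incomplete phosphorylation is everyone's first thought, but the certified phosphate disposes of that. I'm less comfortable with a limp chain lying across from something that may act as a strut. A strut longer than the chain's reach would keep the ends apart unless it gave way.

My chain should typically span 0.79 × 24, or about 19 Å, and five stacked bases about 28 Å. Across hexaethylene glycol, which has much the same reach, long adenine runs ligate badly, probably because they stack instead of looping out. I suspect a poor yield that we'd blame on the new linker.

So it isn't ready. The spacer needs to fit or fold away: across hexaethylene glycol, two bases are best, and six thymidines outperform six adenines about fortyfold. As our chemistry differs, I'll order one, two and three thymidines and compare their time courses with the original on a denaturing gel. I expect two to win, and will approve whichever converts most.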